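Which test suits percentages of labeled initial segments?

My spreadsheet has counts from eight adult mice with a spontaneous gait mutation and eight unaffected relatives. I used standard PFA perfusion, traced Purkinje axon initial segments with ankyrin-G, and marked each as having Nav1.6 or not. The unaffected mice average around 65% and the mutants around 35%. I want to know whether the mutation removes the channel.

Your 65% in healthy adults stands out, because it should be close to 100%. PFA or a weak antibody is probably concealing channel, perhaps unequally, so the entire difference could vanish on restaining. Don't infer even lower levels yet. Prepare new brains with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and optimize the antibody too, as glyoxal alone may not suffice. Identify segments by their Kv1.2-stained pinceaux, checking that mutants have them, since neighboring granule cells are rich in ankyrin-G. Run statistics once controls are nearly all positive.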